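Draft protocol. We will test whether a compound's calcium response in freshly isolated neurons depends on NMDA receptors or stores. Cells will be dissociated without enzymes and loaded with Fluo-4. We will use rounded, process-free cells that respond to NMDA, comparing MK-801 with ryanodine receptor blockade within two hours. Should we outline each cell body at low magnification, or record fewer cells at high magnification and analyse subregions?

Comments. Protease damage to receptors is the obvious worry, but you use no enzymes.

A subtler concern is that both drug tests rely on the same outline. Such tests can agree falsely when part of the response lies beyond their common boundary. In cultured neurons, somata can appear wholly store-dependent while substantial NMDA receptor influx proceeds, probably in neurites. That explanation needs some part of the cell to go unmeasured. Your cells have no processes, so the outline already takes in the whole cell and detects its NMDA response. Subdividing it would cost you cell numbers.

1. Use low magnification, with one region per cell body.
2. Record vehicle and compound with each blocker, both and neither.
3. Calculate background-subtracted (F − F₀)/F₀, where F₀ is baseline fluorescence.
4. Compare with matched controls, and report the result for freshly isolated cells.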